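A hasty reader of day-five data would conclude that the number of helper T cells transferred into a mouse has no bearing on their gut-homing receptor. Yet large transfers raise the fraction carrying it on day three after immunization. The difference then disappears, and its cause is unknown.

Normal blood tests in a mouse that sickens days after dosing can be equally deceptive. Heart injury markers may already have risen and fallen, probably because leakage has eased and they clear quickly. These cases share a pattern, in which the informative period closes before sampling.

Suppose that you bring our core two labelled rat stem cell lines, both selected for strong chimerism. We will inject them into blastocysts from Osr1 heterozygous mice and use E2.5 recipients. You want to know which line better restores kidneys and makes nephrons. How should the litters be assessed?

Your comparison also has a closing date, although here death sets it. Kidneys appear only from roughly 30–40% tail chimerism upward, and those embryos reportedly survive no later than E14.5. Afterwards, both lines could look equally useless.

We advise collection at E13.5, eleven days after transfer. Record genotype and kidney number, measure rat cells in each tail by flow cytometry, and compare the lines at similar chimerism. Assess nephrons by staining for WT1, PAX2 and LTL after five to seven days of filter culture in DMEM with 10% serum.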